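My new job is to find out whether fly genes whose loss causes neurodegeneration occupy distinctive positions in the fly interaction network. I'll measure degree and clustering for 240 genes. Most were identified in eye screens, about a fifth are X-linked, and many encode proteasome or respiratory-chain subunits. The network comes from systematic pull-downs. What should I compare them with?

These genes were chosen for a phenotype, but they also share a way of working. If that independently raises my scores, the list will stand out whether or not the phenotype has anything to do with it. I remember an MRI index of water movement around brain vessels that is inflated by crossing nerve fibres, even in regions that look clean.

My crossing fibres would be the big complexes, whose members are densely linked. Against random genes I'd expect high clustering, and might announce a signature of neurodegeneration that belongs to complexes generally. For flies that's a suspicion I need to test.

Human disease genes concentrate in functions with their own topology, and neither a systematic screen nor degree-matched controls deals with it. So I need unaffected genes with my list's functional makeup. I'll tune the term-size cutoff to get several dozen broad processes, dropping electronic and interaction-based annotations. Sampling term by term won't work, since each pick drags in other terms. I'll draw 240 genes, accept random swaps only when the summed squared count differences fall, and repeat independently 1,000 times. Then I'll report how much of the unmatched gap remains.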